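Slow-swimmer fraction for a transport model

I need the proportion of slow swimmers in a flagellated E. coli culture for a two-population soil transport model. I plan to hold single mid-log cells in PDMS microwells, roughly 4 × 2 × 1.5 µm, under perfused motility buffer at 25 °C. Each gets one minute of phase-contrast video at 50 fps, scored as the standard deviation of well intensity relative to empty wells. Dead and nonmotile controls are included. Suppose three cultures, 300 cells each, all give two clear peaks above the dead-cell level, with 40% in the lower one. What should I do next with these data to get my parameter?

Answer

Before converting that 40% into a parameter, consider what else could put a cell in the lower peak. Dead or paralysed cells are the first candidates, but both peaks sit above your dead-cell level, and your nonmotile control should show whether Brownian jiggling reaches that high. Oxygen depletion is unlikely with single cells in perfused PDMS. Sampling noise is also small, with 900 cells and three cultures agreeing, although a systematic effect of the wells would reproduce just as nicely.

The geometry is harder to dismiss. Mid-log E. coli are roughly a micron wide and two to four microns long, so your wells are about the size of their occupants. A short cell can turn around and shuttle about, producing large intensity changes. A longer one may be unable to turn in a 2 µm width and sit pushing against an end wall, with its motors working perfectly. That would give a small signal, yet plausibly more than a dead cell. Because turning has a size threshold, a continuous spread of lengths could produce two peaks from cells with identical swimming speeds. Even cells of equal size might settle into different positions or modes of motion for a minute.

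Your score measures how much the image fluctuates, and nothing so far ties that to speed. Dead and nonmotile controls establish the floor, but cannot tell you what separates two groups above it. This matters because the model would treat the lower group as a population that travels slowly through soil pores, most of them roomier than these wells.

I would use the existing videos to plot score against cell length, then get the parameter by tracking freely swimming cells, grown identically, in a chamber tens of microns deep with the same buffer and temperature. Fit two populations only if those speeds support two. Confinement may not explain the whole split, but I am confident that these data alone cannot justify entering 0.40.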